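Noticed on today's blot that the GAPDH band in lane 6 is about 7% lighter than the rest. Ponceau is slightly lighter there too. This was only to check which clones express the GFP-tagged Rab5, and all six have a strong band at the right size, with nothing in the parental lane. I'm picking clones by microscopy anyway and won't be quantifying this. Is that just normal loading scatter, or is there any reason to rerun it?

That's normal loading scatter, and there's no reason to rerun it. A 7% difference is well within ordinary pipetting and transfer variation, and the matching Ponceau suggests that lane 6 simply has a little less protein. Strong bands at the right size in all six clones, with a clean parental lane, answer the question you asked.

Go ahead with the microscopy. When you pick, favor modest expressers with small, scattered puncta, since too much Rab5 can enlarge early endosomes.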